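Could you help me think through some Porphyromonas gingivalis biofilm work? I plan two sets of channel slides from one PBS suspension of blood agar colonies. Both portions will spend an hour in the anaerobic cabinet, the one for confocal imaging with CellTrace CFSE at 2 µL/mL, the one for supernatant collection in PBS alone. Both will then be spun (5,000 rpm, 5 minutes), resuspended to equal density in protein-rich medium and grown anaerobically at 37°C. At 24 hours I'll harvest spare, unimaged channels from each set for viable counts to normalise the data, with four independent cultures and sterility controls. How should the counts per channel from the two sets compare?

The two sets share a starting suspension, an hour in PBS, a spin and the same growth conditions, so any systematic difference would have to come from the dye or its solvent. Assuming the usual 5 mM stock, 2 µL/mL gives 10 µM CFSE and 0.2% DMSO.

The main concern is that CFSE attaches covalently to protein amines and could impair enzymes or adhesins, slowing growth or attachment. A twofold deficit would require losing half the attaching cells or one whole doubling, which for P. gingivalis means a delay of several hours. That is unlikely at 10 µM, an ordinary labelling concentration that modifies only a small fraction of the available amines. Exposure is also brief: the spin removes most free dye, the protein-rich medium quenches the remainder, and growth replaces labelled protein. An hour in 0.2% DMSO is well below normally inhibitory exposure.

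A second possibility is that illumination and oxygen during microscopy could kill this anaerobe, especially when it carries a fluorophore. However, the counted channels are never imaged, so they escape that stress. Any air exposure during centrifugation or harvesting affects both sets alike.

The two sets should therefore give approximately equal viable counts per channel at 24 hours, within the usual scatter of biofilm recovery and plating, with no consistent deficit in the CFSE set across the four cultures. The spare channels are a reasonable basis for normalising the data as planned.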